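After severe hypoxia, the membrane potential dye TMRE stains puncta as well as ordinary mitochondria in C. elegans, including wild-type animals. In muscle, nearly all these puncta coincide with aggregates of a GFP-tagged mitochondrial protein. They are few in normoxia, and much reduced or absent after hypoxia in resistant daf-2, tars-1 and rars-1 mutants. Reading all TMRE fluorescence as membrane potential therefore includes structures whose abundance differs between the groups being compared.

Why the puncta hold dye is unknown. TMRE may bind aggregated material regardless of potential. Alternatively, the puncta may be condensed mitochondria or subdomains that are still polarized. Overlap with an aggregate reporter does not distinguish these possibilities, and the effect on potential estimates is not established. If the staining is binding, keeping the puncta could hide depolarization. If it reflects potential, removing them discards real signal and could create apparent depolarization. So neither trust the total signal nor exclude puncta by default.

Count the puncta first, blind to condition, in hypoxic and normoxic animals of each genotype. A workable setup is a confocal 63× objective with 8× zoom and ten-slice stacks, with puncta counted per field on maximum projections. Report these counts separately from intensity.

If puncta are common in any group, test whether they matter. Compare the group difference in intensity with and without them, using the same detection settings for every group.

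If exclusion changes the conclusion, apply an uncoupler such as FCCP to hypoxic animals and confirm that ordinary mitochondrial staining collapses. Puncta that persist support exclusion, whereas puncta that vanish may be real potential signal.

The puncta appear in young adults kept on plates spread with 300 µl of 5 µM TMRE, from 2 hours before and throughout 12 hours at no more than 0.3% oxygen, then mounted immediately. Whether they appear after milder hypoxia, with staining after hypoxia, or in mammalian cells is not established, so look for them in any hypoxia experiment that uses TMRE.

If puncta are rare in every group, no correction is needed. If your conclusion holds with and without them, report both analyses. If it depends on them, try exclusion as the correction only when they persist after uncoupling. Otherwise, report both results and leave the change in potential unresolved.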